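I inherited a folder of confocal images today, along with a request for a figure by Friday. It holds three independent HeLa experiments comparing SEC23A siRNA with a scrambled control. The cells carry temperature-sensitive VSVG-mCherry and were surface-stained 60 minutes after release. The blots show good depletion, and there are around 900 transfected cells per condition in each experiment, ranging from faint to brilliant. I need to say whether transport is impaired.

My instinct is to throw out the brilliant cells as overexpressers, but what does this knockdown actually remove? SEC23B is still there and can probably export a modest load unaided. The shortage should show where there is most cargo, so I need those cells. I also can't blend them into one mean, where the fainter majority would swamp them.

I'll check for detector saturation, keep all healthy transfected cells, and compute surface over total mCherry after subtracting backgrounds. Before looking at the knockdown, I'll draw boundaries at the 40th and 80th percentiles of each experiment's control mCherry and use them for both conditions. That leaves about 180 control cells in the top class, which is enough.

The figure gets three panels, each showing R, the knockdown median over the control median, per experiment. I'm committing now to log R(high) against zero as my main test, with log R(high) − log R(low) testing load dependence.

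I'd guess 30% inhibition at the top and 10% below, but those expectations are loosely grounded. I'll plot the full curves and shift the cutoff to see what holds.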